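What does getting the same answer twice establish? Simulations of a cyclic peptide may repeatedly return one incorrect fold, because none gets hot enough to twist adjacent backbone bonds together and escape. Their agreement reflects a common obstacle, which a different sampling protocol can uncover.

In faint images of the retina, fluorescence appears to last longer when photons are summed by cell than when small groups of pixels are fitted. Sparse counts may underrepresent late photons, but neither analysis fails its usual checks. In both examples, the procedure shapes the answer in a way that is invisible from inside it.

**Worked case**

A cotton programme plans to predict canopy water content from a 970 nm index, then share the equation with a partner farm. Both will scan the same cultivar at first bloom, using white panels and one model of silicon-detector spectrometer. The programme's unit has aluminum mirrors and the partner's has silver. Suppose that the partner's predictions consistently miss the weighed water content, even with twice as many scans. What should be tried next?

Extra scans reuse the same equipment, and averaging reduces only errors that change between readings. They resemble further runs behind the peptide's barrier, while exporting the equation resembles switching photon analyses between groups. Predictions could run wet or dry, and a sound equation might be discarded. Peptide modellers can pool protocols and look for the recurring fold, but pooling here would merely mix two scales.

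In wheat, different mirrors or gratings can leave 970 nm indices offset after white referencing. The evidence is thin, so test whether cotton behaves similarly. Measure identical canopies simultaneously with both units, spanning the full moisture range and matching height, field of view, panel and smoothing. Plot programme-minus-partner differences against pair means. Add a constant difference to the partner's indices, or fit a Deming regression if there is a trend. Validate on another day's plots, then apply the equation to the corrected indices.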